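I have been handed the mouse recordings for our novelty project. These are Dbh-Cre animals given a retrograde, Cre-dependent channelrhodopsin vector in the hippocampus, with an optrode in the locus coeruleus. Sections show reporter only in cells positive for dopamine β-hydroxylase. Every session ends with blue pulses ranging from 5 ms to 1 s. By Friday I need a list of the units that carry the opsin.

I will let the rate increase during the 1 s pulses decide the list. For each unit, I pair the spike count in every pulse with the count from the second before and run a permutation test, provisionally at p < 0.01. A consistent rise with an unchanged waveform earns a tag. Flat or suppressed units are untagged, provided nearby responses show that light arrived.

My instinct was to require prompt spikes after 5 ms flashes. However, these cells charge slowly, and retrograde expression gives small currents, so a directly driven cell can need tens of milliseconds to fire. I could lose a third to a half of my responders, and filing them as ambiguous would cost just as many. Timing rules guard against synaptic excitation, whereas activating noradrenergic cells here seems to inhibit their neighbours. I will therefore report latency and jitter without excluding anything on that basis.

The supporting evidence is thin, comes from rats, and is mixed across labs. For our mice, I should look for unresponsive neighbours, test opsin-free animals and request collision tests wherever an identity is crucial.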